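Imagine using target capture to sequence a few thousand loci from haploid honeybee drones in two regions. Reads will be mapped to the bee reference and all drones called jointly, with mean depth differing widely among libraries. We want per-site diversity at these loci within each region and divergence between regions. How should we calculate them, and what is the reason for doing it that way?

Pairwise distance is differences divided by jointly called sites, including invariant ones. Requiring calls in every drone therefore lowers it if incomplete sites are unusually variable. They are in individually called haploid flies, although why is unsettled. Poor mapping of divergent reads and reference-favoring calls are only candidate explanations.

Jointly called capture data need their own check. Quality-mask each drone, then plot within-region and reference distances against depth, with and without that requirement. Drop it if either falls. If unfiltered distances rise with depth, use drones beyond the bend and replot.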